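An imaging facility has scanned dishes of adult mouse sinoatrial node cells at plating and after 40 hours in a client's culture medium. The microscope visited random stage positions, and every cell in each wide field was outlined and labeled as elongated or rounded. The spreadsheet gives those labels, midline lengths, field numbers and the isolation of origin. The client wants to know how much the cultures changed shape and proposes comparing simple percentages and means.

Calculate 100 × elongated cells / all cells for each isolation and time, just as proposed.

To see why this works, suppose a dish holds E elongated and R rounded cells, which enter the dataset with probabilities p and q. The observed spindle fraction is approximately pE / (pE + qR). When someone photographs only attractive cells, q approaches zero and the fraction approaches one, however rare spindles become. That can conceal the shortening and rounding expected after 40 hours in 10 mM butanedione monoxime or unsupplemented medium. Such cultures can then appear as good as those in 20 µM (S)-nitro-blebbistatin, which maintains length and spindle fraction.

Here, every cell in random fields was scored. Thus p equals q, both cancel, and the ordinary percentage estimates E / (E + R) without correction.

Mean length is representative for the same reason. Report it too, stating whether rounded cells contribute, and give cells per field to reveal detachment. Supplements have performed inconsistently across laboratories, so judge this medium by its own measured changes.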